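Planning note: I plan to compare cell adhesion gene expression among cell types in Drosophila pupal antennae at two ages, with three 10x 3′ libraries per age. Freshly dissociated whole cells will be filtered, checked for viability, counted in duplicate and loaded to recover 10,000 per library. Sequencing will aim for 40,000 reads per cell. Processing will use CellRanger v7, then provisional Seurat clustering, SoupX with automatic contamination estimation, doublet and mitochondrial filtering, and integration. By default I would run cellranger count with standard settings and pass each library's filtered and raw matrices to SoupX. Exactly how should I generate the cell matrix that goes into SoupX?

SoupX takes the filtered matrix as its list of cells, so anything CellRanger rejects stays out of my comparison. Depth seems adequate at 40,000 reads per cell, viability is checked, and the roughly 8% doublets expected at this loading have their own filter. Version 7 includes intronic reads, which is harmless if I am consistent.

Cell calling needs more thought. Its first pass keeps barcodes within about tenfold of the high end of the UMI distribution, which suits fairly uniform cells such as blood mononuclear cells. A second pass rescues smaller cells if they differ from the ambient profile and clear a floor, about 500 UMIs as I recall. Pupal antennae mix tiny, RNA-poor neurons with much larger support cells and perhaps some fat body. Large cells could set the first threshold too high, while small ones could miss the rescue by falling below the floor or resembling soup released by their own kind.

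That loss would depend on cell type and possibly age, exactly the things I am comparing. All three replicates would share it, and integration cannot restore missing cells. SoupX normally estimates background from droplets below 100 UMIs, so most rejected cells would simply vanish without warning.

My duplicate counts give an independent expectation of 10,000 cells, though recovery is too variable to cut at exactly that number. A generous cutoff will admit empty droplets, but those I can still recognize and remove.

Default calling carries a real risk of selectively dropping small cells, so I'll run cellranger count with --force-cells, starting around 15,000 and adjusting per library to reach just past the last shoulder of the barcode-rank plot. During provisional clustering, I'll keep low-count clusters with coherent cell type markers and remove those showing only the ambient profile, so that empties don't inflate the contamination estimate. That cell matrix and its cluster labels will go into SoupX with the untouched raw matrix.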